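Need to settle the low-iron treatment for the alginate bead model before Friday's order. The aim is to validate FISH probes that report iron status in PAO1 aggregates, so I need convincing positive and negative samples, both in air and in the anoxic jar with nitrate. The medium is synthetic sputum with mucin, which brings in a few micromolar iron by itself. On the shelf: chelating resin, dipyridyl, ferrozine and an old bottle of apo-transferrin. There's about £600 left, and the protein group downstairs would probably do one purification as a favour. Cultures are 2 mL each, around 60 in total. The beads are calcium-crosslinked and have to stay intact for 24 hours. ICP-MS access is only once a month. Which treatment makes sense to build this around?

I'd build it around calprotectin, which binds ferrous iron, also works in air, and suits calcium-rich medium. On nitrate, simply removing iron can stall growth with little starvation response, whereas calprotectin can allow both. This varies between labs, so pilot it. Resin also strips calcium and misses mucin-bound iron. Ask downstairs for 60 mg.

1. Pilot 0, 10 and 20 µM heterodimer with at least 1 mM calcium in both atmospheres, pre-equilibrating the beads and checking integrity and core signal at 24 hours.
2. Choose the lowest dose that induces PrrF by qPCR while preserving growth and 16S FISH signal.
3. Use 100 µM fresh ferrous sulfate for negatives, and include a calprotectin plus excess iron rescue.

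Calprotectin also withholds zinc and manganese, so monitor znuA and mntH2, and cross-check a subset with ferrozine plus fresh apo-transferrin and bicarbonate. Order that transferrin and qPCR reagents, and use ICP-MS only for baseline iron. Dipyridyl (0.25, 0.5 and 1 mM) is the fallback, though it enters cells, binds other metals and needs the same pilot.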